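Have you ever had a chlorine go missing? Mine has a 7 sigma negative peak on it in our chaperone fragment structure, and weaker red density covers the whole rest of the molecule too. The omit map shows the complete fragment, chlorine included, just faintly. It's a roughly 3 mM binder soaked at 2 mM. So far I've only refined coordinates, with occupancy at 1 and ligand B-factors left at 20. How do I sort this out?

Your chlorine is almost certainly there, with its occupancy set too high. Soaking a 3 mM binder at 2 mM predicts roughly 40% occupancy, and the electron-rich chlorine shows the excess most.

Set the whole fragment to 0.4, reset its B-factors to match neighboring residues, then refine one group occupancy with individual B-factors. These are correlated, so check that starting from 0.7 gives a similar answer. Leftover green peaks may be waters occupying the unbound fraction.

If red persists only on chlorine, suspect radiation damage and compare maps from early and late frames, dropping the late ones if it fades. If it's equally weak in both, check for a flipped ring or dechlorinated stock. For stronger density, resoak at 20 to 50 mM, solubility permitting, with fragment in the cryoprotectant.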